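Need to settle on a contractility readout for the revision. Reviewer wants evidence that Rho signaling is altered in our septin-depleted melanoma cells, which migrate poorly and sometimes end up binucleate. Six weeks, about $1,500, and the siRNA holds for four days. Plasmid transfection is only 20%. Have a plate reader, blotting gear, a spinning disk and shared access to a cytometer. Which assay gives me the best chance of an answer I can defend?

I'd use phospho-myosin light chain (pMLC) immunofluorescence on the spinning disk. It needs no plasmid, reveals redistribution and lets you score binucleate cells separately.

1. In weeks one and two, validate a Ser19 pMLC antibody (roughly $400). Fix 72 hours after siRNA in 4% paraformaldehyde and counterstain with phalloidin and DAPI. Use 10 µM Y-27632 for 30 minutes to define the ROCK-dependent signal.
2. In weeks three and four, run three independent experiments, ideally with two siRNAs, each with and without Y-27632. Image at least 50 mononucleate cells per condition at matched density and settings. Measure mean and cortical intensity blind, and run statistics on experiment means.
3. In week five, run a RhoA G-LISA on your plate reader, since pMLC alone doesn't establish a change in Rho. Use lysates snap-frozen from those same experiments. Get a quote now, as the kit will take much of your remaining budget.

That leaves a week for repeats. If the reviewer explicitly asked for RhoA activity, do the G-LISA first. If staining is poor, blot for phospho-MYPT1 Thr853 and pMLC against their totals. Skip biosensors at 20% transfection, and pMLC cytometry because detachment changes contractility.

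Since some cells fail division, RhoA might change in only one phase, which asynchronous lysates dilute. As a backup for a flat G-LISA, also freeze G2 lysates from both groups (about 9 µM RO-3306 for the last 16 to 20 hours), checking enrichment by DNA content. Septins may matter only later, in cytokinesis, so keep this secondary.

If both assays shift together, you can claim altered RhoA signaling. If only pMLC changes and Y-27632 erases the difference, claim altered ROCK-dependent myosin activation, noting that bulk assays can miss local or phase-specific Rho changes.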